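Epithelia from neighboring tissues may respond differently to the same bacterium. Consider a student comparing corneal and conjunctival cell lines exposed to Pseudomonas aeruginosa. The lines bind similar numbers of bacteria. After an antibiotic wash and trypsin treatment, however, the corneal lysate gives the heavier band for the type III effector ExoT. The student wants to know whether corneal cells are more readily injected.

Protection from trypsin does not prove injection, since effector from engulfed bacteria is protected too. Lines that bind equally can engulf severalfold different numbers, a difference that total colony counts conceal. Therefore, count the two populations separately in a parallel infection. Apply an antibacterial surface antibody to intact cells, then fix, permeabilize, and restain in a second color. External bacteria carry both colors, whereas internal bacteria carry only the second. If the fold difference in ExoT resembles that in internal bacteria per cell, suspect uptake, although this correlation cannot exclude additional injection.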